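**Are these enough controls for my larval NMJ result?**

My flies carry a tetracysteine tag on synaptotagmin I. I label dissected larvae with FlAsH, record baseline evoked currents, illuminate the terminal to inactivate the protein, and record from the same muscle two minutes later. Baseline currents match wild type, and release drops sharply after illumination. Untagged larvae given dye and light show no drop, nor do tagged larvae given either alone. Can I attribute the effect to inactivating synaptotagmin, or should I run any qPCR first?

You can make the usual attribution, and qPCR would add nothing to it.

Expression measurements become important when a release protein has been suppressed for days, as with a hairpin expressed throughout development. Functional partners can then decline alongside the target. Prolonged Rbp RNAi, for example, can take unc-13 mRNA down by around half and reduce cac and Rim too. In that setting, you would have to measure those partners before crediting the phenotype to one gene.

Your second recording comes two minutes after illumination. That leaves too little time for a change in transcripts to alter the terminal's supply of protein. Each junction is also its own control, and the normal baseline argues against a substantial standing defect from the tag.

Divide each junction's mean current after illumination by its baseline mean. Average those ratios within each larva, then compare them with the untagged dye-and-light group, reporting the difference and its confidence interval. Show the dye-only and light-only controls alongside. Describe the result as reduced evoked release after acute photoinactivation of synaptotagmin I.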